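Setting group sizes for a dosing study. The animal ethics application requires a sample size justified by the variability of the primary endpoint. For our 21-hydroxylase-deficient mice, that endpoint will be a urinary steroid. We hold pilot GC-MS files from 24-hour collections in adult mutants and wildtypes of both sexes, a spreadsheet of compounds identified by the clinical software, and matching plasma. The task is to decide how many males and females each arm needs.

The spreadsheet lists only compounds that a human steroid library recognizes, yet the urine came from mice. Their adult adrenals lack CYP17A1, so the block raises progesterone, which is then hydroxylated more heavily than human metabolism suggests. The endpoint you need may therefore have no row in the table.

1. Return to the raw full scans, or rerun the urine if only selected ions were recorded. Compare genotypes within each sex and include unidentified peaks, so that the library does not decide what you see.
2. Seek tetrahydroprogesterone with three added hydroxyls, tentatively at positions 6, 11 and 16. This is the demonstrated marker in both sexes, and choosing it matters more than refining the statistics.
3. Calculate where to look. The parent, C21H34O5, has nominal mass 366. Methyloxime-trimethylsilyl derivatization adds 29 for its ketone and 72 for each of four hydroxyls, predicting m/z 683 with fragments at 652 and 562.
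4. Inspect the full spectrum and retention index, because tetrahydrocortisol gives the same masses. Integrate using quantifier and qualifier ions you actually observe. If you lack an authentic standard, describe the assignment as tentative and the values as semiquantitative.
5. Keep tetrahydrocorticosterone as a secondary endpoint for females. It is below detection in normal as well as mutant males, so adding more males will not make it informative.
6. Derive a cutoff for each sex, try it on separate genotyped mice, and compare with plasma progesterone. This is necessary because support comes from a single line at one age.
7. Calculate group sizes from the marker's variability in each sex and the smallest change worth detecting. State that its response to treatment is unknown, and include plasma progesterone in the dosing study as a check.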